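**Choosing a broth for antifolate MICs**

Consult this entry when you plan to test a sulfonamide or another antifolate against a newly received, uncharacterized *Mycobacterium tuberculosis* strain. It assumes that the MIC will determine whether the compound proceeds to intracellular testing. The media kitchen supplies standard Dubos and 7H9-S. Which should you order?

Order either, and run this comparison once.

1. Prepare medium with and without vitamin B12, using 0.25–1 µM in Dubos or 0.3 mM in 7H9-S. B12 sharply lowers sulfamethoxazole MICs when the methionine synthase MetH is defective, so plain medium can miss activity in macrophages. Other antifolates may shift by different amounts.
2. Prepare a third portion containing B12 and 1 mM methionine. This shows how much methionine reverses.
3. Test a MetH-intact strain alongside yours, because defective strains can give an inflated picture of species-wide activity.
4. Add 10,000 cells per well across the drug dilutions, and read with MTT after seven days at 37°C. Exclude conditions without drug-free growth, as B12 may itself be inhibitory.
5. Retry at 0.3 mM if a low dose has no effect. The dose equivalent to intracellular exposure is unknown.
6. Keep the standard medium for that strain and drug if B12 makes no difference. If the MIC drops at least fourfold, report both figures, sequence metH, and send the compound to macrophage testing with both strains.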